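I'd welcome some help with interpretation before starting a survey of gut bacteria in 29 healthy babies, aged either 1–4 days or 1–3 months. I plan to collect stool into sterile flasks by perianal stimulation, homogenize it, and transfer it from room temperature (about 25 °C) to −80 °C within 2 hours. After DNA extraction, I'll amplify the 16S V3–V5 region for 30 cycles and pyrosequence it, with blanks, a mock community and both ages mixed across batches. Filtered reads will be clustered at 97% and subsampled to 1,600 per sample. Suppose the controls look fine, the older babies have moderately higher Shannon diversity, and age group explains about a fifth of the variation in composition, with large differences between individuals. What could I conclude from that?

Growth before freezing could distort the profiles if it were substantial or differed by age. However, two hours at 25 °C allows little growth, DNA from dying cells remains detectable, and both groups are handled alike. Any shift should be small beside the differences between babies. Your controls, mixed batches and equal read depth also argue against a technical explanation.

You could therefore conclude that, in this sample, babies aged 1–3 months have moderately more diverse gut communities than newborns, with a different composition. Age accounts for a meaningful fifth of the variation, consistent with early gut colonization and succession, while each baby's community remains highly individual.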